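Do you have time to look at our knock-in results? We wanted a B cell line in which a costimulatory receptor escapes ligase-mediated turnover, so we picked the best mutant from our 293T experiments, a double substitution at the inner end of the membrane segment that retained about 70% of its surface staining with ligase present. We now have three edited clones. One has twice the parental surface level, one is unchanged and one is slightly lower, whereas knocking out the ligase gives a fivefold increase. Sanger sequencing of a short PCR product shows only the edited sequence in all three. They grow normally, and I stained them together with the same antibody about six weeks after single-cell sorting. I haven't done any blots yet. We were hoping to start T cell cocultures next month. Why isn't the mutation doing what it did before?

My best bet is that the mutant is only partly resistant and the 293T assay flattered it. Overexpressed receptor can saturate the ligase, whereas endogenous receptor may still be cleared efficiently. If 70% retention had carried over, you would expect about 3.5 times parental staining. However, your clones disagree, so I would not yet trust any one of them, including the highest.

Three other things could contribute:

- The clones may not have two intact edited alleles. A large deletion or insertion can escape a short PCR and leave a clean trace, and one resistant allele alone could give roughly your twofold result. Check copy number by ddPCR or qPCR, sequence a several-kilobase amplicon, and discard defective clones.
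- Ordinary clonal variation can produce twofold differences. Compare several unedited clones, or an edited pool, at matched density and activation state.
- The edit may reduce production or surface delivery, masking resistance. Check mRNA level and splicing, especially if any edited base lies near an exon boundary, and blot for total and mature protein. Also revisit the unnormalized 293T staining without ligase. A splicing defect calls for a recoded donor, and a trafficking defect for different substitutions.

The most informative experiment is to knock out the ligase in bulk in all three clones and the parent, confirm similar editing efficiency, and stain after about a week. A rise approaching fivefold means the mutant is still sensitive. A rise of only about 1.4-fold means resistance carried over and receptor supply is low, provided the clone still expresses the ligase. Run the copy number check alongside it.

If it remains sensitive, replace the cytoplasmic lysines with arginines, alone or with your double substitution, and test at low expression in B cells before editing again. For next month, the quicker route is to reconstitute receptor-knockout cells with low-copy wild-type or mutant receptor. Your ligase knockout can serve for pilot cocultures, but its other substrates may also affect T cell activation, so include a receptor-blocking control.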